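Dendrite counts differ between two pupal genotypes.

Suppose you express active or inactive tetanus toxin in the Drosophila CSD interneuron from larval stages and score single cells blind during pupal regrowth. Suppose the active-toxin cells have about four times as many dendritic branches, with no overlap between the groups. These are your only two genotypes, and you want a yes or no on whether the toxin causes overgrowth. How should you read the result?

Read it as overgrowth. Thin evidence suggests that prolonged expression of the inactive toxin can slightly alter this neuron's branching, for unknown reasons. That matters when a conclusion rests on a subtle difference, a null result or an exact effect size, and those cases need reporter-only flies as well. Here the difference is about fourfold and you only need to detect it. A slight baseline shift could neither create nor conceal such a gap. Keep your two groups and conclude that the active toxin causes dendritic overgrowth.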